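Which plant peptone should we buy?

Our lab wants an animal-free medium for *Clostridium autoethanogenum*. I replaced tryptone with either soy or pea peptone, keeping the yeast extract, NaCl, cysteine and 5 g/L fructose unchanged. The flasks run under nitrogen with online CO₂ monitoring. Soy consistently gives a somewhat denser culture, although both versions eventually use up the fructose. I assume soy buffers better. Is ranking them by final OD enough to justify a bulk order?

Not yet, because you could be ranking their incidental iron content. Your recipe has no deliberate metal source. In ordinary tryptone-based YTF, the close relative *C. ljungdahlii* is iron-limited despite growing dependably and clearing its fructose. Giving it 20 µM iron(II) yields over half as much biomass again in around half the time. That may not transfer exactly to your species or peptones, but a cheap salt could outweigh your choice of supplier.

Start with the traces you already have. Does CO₂ production accelerate until it crashes, or does it stay level for hours? Check fructose during any level period. If some remains, test for a missing nutrient before crediting buffering, since metal-starved cells keep fermenting while barely multiplying.

Then do the following for each peptone.

1. Run a flask without fructose, taking care that the inoculum brings none along. It shows which early hump is due to peptone and extract.
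2. Try twice the peptone, twice the extract, and twice both. A postponed plateau suggests that they deliver whatever is running out.
3. Split a single preculture among individual supplements, including two different iron(II) salts matched for iron. A response to both implicates the metal. If every supplement fails, investigate pH and accumulated products.
4. Make a dose series of the successful nutrient, such as 0, 5, 10 and 20 µM iron. Integrate each CO₂ curve up to the start of its plateau, and fit CO₂ = a + b × dose. Curves lacking a plateau provide only lower bounds.
5. Estimate the background supply as a/b and the supplement as (expected total CO₂ − a)/b. Assuming two CO₂ per fructose, your total is about 56 mmol/L.
6. Grow cultures at that dose and check that acceleration now continues to sugar exhaustion.

Now compare OD and batch time again. If the peptones perform alike, buy the cheaper one, and check the supplement whenever the lot changes.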